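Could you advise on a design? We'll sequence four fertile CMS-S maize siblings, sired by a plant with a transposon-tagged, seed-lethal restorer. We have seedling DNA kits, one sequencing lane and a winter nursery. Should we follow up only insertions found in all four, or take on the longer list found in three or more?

Your first option lets one observation veto a candidate. That fails wherever genuine cases sometimes lack the required evidence. Analysts who recognise a fishing boat's port call only by a position inside the harbour miss real calls when the transmitter falls silent.

Likewise, one sibling without the insertion would erase your gene and leave you chasing bystanders.

That sibling can be perfectly fertile. New CMS-S restorers arise at many loci, and pollen carrying one is strongly selected, so extra sequencing won't help. Take three or more, then genotype a larger family, expecting occasional noncarriers. Confirm those by PCR and cross them to a known CMS-S heterozygote in your nursery. Normal kernels point to a new restorer and spare the candidate, while about half defective kernels count against it.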